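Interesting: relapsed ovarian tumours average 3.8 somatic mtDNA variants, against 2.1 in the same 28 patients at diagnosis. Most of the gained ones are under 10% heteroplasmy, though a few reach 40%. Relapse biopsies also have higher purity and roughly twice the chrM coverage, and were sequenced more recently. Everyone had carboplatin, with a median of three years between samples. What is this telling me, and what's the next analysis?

The likeliest explanation is better detection at relapse, since higher purity and depth both reveal low level variants. The 40% gains are more convincing, but could reflect clonal expansion or drift without platinum mutagenesis.

1. Force-call every variant in both samples and any matched normal. Reads above background at diagnosis mean it was already there.
2. Downsample each pair to equal depth, call identically, and apply a purity-adjusted threshold both samples can reach. Compare gains and losses within patients.
3. Check for batch effects, particularly FFPE versus frozen tissue, and run Haplocheck for contamination. Systematic errors can survive deep coverage, so count only calls above 5% unless lower ones show the same spectrum, mostly strand-specific C>T and T>C. Excess transversions, such as T>G, suggest artifacts.
4. If the excess survives, compare it with nuclear clonal shifts, elapsed time and carboplatin dose.

Deep, error-corrected resequencing of both timepoints together would settle doubtful gains. With everyone treated, attributing them to carboplatin needs an unexposed comparison.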